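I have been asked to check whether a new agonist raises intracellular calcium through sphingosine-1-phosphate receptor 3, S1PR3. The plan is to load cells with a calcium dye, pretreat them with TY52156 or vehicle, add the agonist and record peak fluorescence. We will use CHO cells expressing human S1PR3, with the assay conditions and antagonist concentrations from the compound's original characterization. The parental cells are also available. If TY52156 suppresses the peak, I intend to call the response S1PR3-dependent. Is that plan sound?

My conclusion rests on TY52156 blocking the receptor it is sold to block, so I should recall when that becomes doubtful. In zebrafish embryos bathed in 50–100 µM drug, S1P receptor antagonists can depart from their mammalian labels. There, 100 µM TY52156 rescues the overexpression phenotype of S1pr1 and leaves that of S1pr3a. Nobody knows whether fish receptors, high doses, delivery or the indirect assay are responsible.

My experiment uses a human receptor in mammalian cells, with the readout and concentrations at which the label was measured. Selectivity depends on concentration, receptor sequence and exposure, and I am changing none of them. The label is the right starting point, and an ordinary antagonist experiment will do.

First, I will plate the expressing and parental cells at equal density and load them with dye together. The parental wells will show any response that does not need the introduced receptor.

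Second, I will run an agonist concentration series and choose a dose giving about 80% of the maximum, because a large excess could mask competitive blockade.

Third, I will pretreat with TY52156 across its characterized range, keeping the solvent equal in every well. Wells stimulated with S1P itself will show that the antagonist stock works.

Fourth, I will include antagonist alone, and antagonist followed by an unrelated calcium stimulus such as ATP, to catch baseline shifts or a general loss of responsiveness.

Finally, I will subtract baselines, express each peak relative to agonist plus vehicle, and repeat on separate days.

The plan is sound, and I do not need to profile the drug again against a panel of receptors. If inhibition grows with dose and the controls are clean, I will report the response as S1PR3-dependent.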